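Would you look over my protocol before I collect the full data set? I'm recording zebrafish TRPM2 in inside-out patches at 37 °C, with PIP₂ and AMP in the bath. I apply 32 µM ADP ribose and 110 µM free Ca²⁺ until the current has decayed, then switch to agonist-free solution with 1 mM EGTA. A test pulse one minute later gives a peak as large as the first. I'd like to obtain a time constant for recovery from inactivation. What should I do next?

The standard approach is to vary the time in EGTA, and its potential flaw is the roughly 1 nM free Ca²⁺ that remains. Inactivated human TRPM2 appears to bind Ca²⁺ tightly enough to stay trapped at that level, and needs a wash with 10 mM CDTA, lacking Mg²⁺ and ADP ribose, to recover even partly. Your zebrafish channels regain their full peak in EGTA, so that problem is absent and you can keep your wash.

Inactivate to the same level each time, wash for a chosen interval, and test with a rapidly applied 1–2 s agonist pulse. Expect a time constant of around five seconds, so intervals of 1, 2, 5, 10, 20 and 60 s should cover the curve. Continue to keep ADP ribose out of the wash, because it slows recovery more than twofold.

Normalize each test peak to the preceding fully recovered peak, fit an exponential against wash time, and report the time constant and plateau with the temperature and wash composition. Repeat the one-minute interval at the end to check that the patch has stayed stable.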